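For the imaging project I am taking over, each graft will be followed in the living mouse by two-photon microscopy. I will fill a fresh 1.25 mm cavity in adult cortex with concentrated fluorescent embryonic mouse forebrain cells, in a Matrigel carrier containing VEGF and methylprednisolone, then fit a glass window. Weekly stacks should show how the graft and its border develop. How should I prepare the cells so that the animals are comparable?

A stiff gel sounds attractive for imaging, but under the glass this is still a small cavity packed with cells. Matrigel to medium at 1:2 or 1:3 often leaves gaps at the very border I want to watch. At 1:4, sizes are more repeatable, and grafts are larger than at either 1:3 or 1:5.

So I will suspend about 500,000 cells per µL in cold 1:4, fill after bleeding ends, top off with about 0.5 µL, and allow 10–30 minutes before fitting the window.

Is that certain to work? No. Laboratories report different outcomes, and the benefit is not established across Matrigel lots. I will prepare several mice with 1:4 and several with our standard carrier, holding lot, density, volume and handling constant. At two weeks I will score area, gaps and variability blind, using sections to see the cavity floor. If both groups have gaps, I will examine bleeding, top-off and delivery temperature. The imaging cohort gets 1:4 unless the standard carrier proves at least its equal.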